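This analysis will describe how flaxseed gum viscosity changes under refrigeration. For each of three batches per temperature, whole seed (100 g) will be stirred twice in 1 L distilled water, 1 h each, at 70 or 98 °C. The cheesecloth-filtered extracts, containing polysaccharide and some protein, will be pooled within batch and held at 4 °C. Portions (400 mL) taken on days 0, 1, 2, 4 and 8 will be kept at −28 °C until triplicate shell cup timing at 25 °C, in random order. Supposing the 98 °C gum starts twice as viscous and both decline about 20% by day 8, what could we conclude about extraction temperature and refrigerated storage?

A shell cup measures how long a fixed volume takes to drain through a short capillary. For flaxseed gum, that time depends mainly on the concentration, size and association of the dissolved polysaccharides. Because the gum can thin under shear, the calibrated result is an apparent viscosity, comparable among samples run in the same cup at 25 °C. Holding portions at −28 °C essentially stops microbial and enzymatic change, allowing all storage days to be measured together in random order.

Ice formation concentrates the gum and could alter how its chains associate. To produce these patterns, however, it would have to affect samples very differently according to extraction temperature or storage day. Every portion, including day 0, is frozen once in the same volume, so a common proportional effect cancels from the comparisons. Time in the freezer differs by only eight days, which matters little at that temperature. This is also a dilute solution of soluble polysaccharide, whose chains should survive one freeze and redisperse on thorough thawing and mixing. Freezing is therefore an implausible source of either a twofold difference or a progressive 20% decline.

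Provided the differences are clear against variation among the three batches per temperature, we would conclude that extraction at 98 °C gives an extract about twice as viscous as extraction at 70 °C, and that both lose about a fifth of their viscosity over eight days at 4 °C. The comparison applies to the extracts as prepared, including any extra gum dissolved by the hotter water. Taking the initial 70 °C value as 1, the extracts fall from 2 to 1.6 and from 1 to 0.8. Hotter extraction thus keeps its twofold advantage through day 8, with no evident change in proportional stability under refrigeration.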